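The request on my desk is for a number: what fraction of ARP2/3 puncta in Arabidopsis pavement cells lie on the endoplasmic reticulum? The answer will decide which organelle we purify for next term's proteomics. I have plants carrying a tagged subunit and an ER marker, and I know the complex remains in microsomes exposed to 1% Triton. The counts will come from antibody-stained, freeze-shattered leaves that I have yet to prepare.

I could end up counting leftovers, because aldehyde-fixed cells can lose ARP2/3 to detergent despite that microsome result. I will secure it with fresh MBS, an amine-to-thiol crosslinker, at 400 µM for 20 minutes before aldehydes. Next comes an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Both steps use room-temperature PIPES/EGTA/magnesium buffer, pH 6.9, with 0.05% Triton. Permeabilizing in 0.1% Triton is then acceptable. Since the loss has not been quantified, I will compare preparations with and without MBS before calculating any overlap.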